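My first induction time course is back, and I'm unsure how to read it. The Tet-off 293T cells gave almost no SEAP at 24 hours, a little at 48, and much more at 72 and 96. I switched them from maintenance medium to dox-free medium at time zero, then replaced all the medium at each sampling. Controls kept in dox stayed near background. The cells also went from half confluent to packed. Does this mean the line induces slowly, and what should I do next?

Not necessarily. This is a normal pattern for Tet-off cells after a simple medium change, and your dox controls show good repression. Dox lingers in cells and on the culture surface, and very little is needed to maintain repression, so a lag of a day or two is common. Your cells also multiplied, so some of the later rise simply reflects more cells making SEAP.

Because you replaced all the medium, each reading represents the previous 24 hours of secretion, and you shouldn't subtract one from the next. Those changes also served as extra washes, so full release from dox may only have come after the first or second sample. Similar values at 72 and 96 hours suggest a plateau, although crowding could also cause that.

I would run one more time course, in triplicate.

- Compare your current switch with a thorough washout. For that, trypsinize, wash the pellet twice, replate in fresh wells, and change the medium once the cells attach. Aim for matching densities.
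- Start at about 20 to 30% confluence, and count parallel wells at each time point, so you can report SEAP per cell per day.
- Sample every 24 hours through 96 hours, keeping your dox controls and adding a medium blank. Use tetracycline-screened serum throughout.
- If possible, include cells already kept without dox for a week to show the fully induced level.

Spin and freeze the supernatants, then assay them together. Heat them at 65°C for about 30 minutes, or as your kit directs, to suppress endogenous phosphatase, and dilute the late samples into the linear range.

If washing brings the curve forward, carryover caused the delay, and you can titrate maintenance dox down to the lowest dose that represses, often 1 to 10 ng/mL. If correcting for cell number flattens the late rise, that part was growth. If the lag survives both, simply plan experiments for 72 to 96 hours after withdrawal.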